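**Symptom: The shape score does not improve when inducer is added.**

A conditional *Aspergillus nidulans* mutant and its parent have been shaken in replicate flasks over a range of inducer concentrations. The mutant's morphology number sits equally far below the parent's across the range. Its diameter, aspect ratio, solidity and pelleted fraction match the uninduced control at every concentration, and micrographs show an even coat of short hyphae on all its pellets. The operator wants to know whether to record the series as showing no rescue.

**Diagnosis:** A level score can conceal rescue when patches of normal hyphae lower solidity while the pellets grow rounder, because morphology number varies roughly as (solidity/aspect ratio)^1.5. That requires both components to move. Here neither has moved, and the surface hyphae remain uniformly short. Take the score at face value.

**Action:** Average morphology number by flask, calculate the gap from the parent at each concentration, and give intervals based on the replicate flasks. Record that there was no detectable rescue of pellet morphology over the range tested, and treat the concentrations as tied.

Then work through the ordinary causes of failed induction. Check the concentration, age and storage of the inducer stock, and make a fresh one if in doubt. Confirm that the medium does not repress the promoter. Verify the strain and its construct, and measure the transcript with and without inducer. Correct any fault and repeat the series, extending the range if expression is weak and the parent tolerates more inducer.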